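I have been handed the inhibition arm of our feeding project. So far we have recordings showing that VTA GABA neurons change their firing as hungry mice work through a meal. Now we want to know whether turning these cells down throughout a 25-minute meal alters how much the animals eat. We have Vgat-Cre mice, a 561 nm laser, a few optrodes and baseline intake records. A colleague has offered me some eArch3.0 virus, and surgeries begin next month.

The decision that matters most is to order eNpHR3.0. Arch is tempting for its large currents, especially given halorhodopsin's reputation for inactivation. But in these cell bodies in awake mice, eArch3.0 inhibition can fade within a minute, while eNpHR3.0 can hold for half an hour. Currents measured in other preparations cannot tell me how this circuit handles prolonged pumping. With Arch, unchanged intake might only mean that the cells resumed firing early in the meal.

The evidence is thin, the cause is unknown and other labs' results are mixed, so I will check persistence myself.

1. I will inject Cre-dependent AAV5-eNpHR3.0 into both sides of the VTA, about 0.5 µL per site, and wait at least four weeks.

2. I will deliver continuous 561 nm light at about 10 mW through 200 µm, 0.22 NA fibers. Fluorophore-only mice get identical exposure. If I lower the power to limit heating, I must recheck persistence.

3. In optrode pilots, I will give one-second pulses ten seconds apart and keep units whose firing drop exceeds 95% of the differences from shuffled light-on and light-off bins. That only tells me they respond.

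4. I will then illuminate for all 25 minutes and calculate remaining activity as 100 × light-on rate / light-off rate. Bins will span seconds in the first minute and minutes afterward, since an overall mean could conceal fading. Both rates must come from comparable stages of feeding.

5. I will compare each bin with 100% using Bonferroni-corrected one-sample tests, and confirm that suppression is about as deep late as early. A climb toward 100% means escape.

If we score eating after the laser stops, I must record then too, because chloride loading and rebound remain possible. Even with a good pilot, I should not assume complete silencing.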